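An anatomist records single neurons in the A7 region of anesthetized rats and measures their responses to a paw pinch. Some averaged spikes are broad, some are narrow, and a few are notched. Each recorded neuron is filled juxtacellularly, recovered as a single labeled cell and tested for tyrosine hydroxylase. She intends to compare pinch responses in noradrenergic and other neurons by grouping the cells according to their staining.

These data arise when one pipette both picks up a neuron's spikes and delivers a tracer into it, linking the recording to a visible cell body.

**1. When would spike shape need careful handling in such work?**

It matters when transmitter identity must be inferred from the recording. Widths overlap because ordinary spikes can be uniformly slow, and noradrenergic cells may be unnotched. One then divides onset-to-trough time by onset-to-zero-crossing time, provisionally treating values over about 1.7 as candidates and checking for a gap between groups.

**2. Does that difficulty affect her grouping?**

It does not, because she has stained the very neurons she recorded. In this region, tyrosine hydroxylase in the filled cell is the accepted evidence of noradrenergic identity. Neither width nor notching enters her decision, so neither can misdirect it.

**3. How should she proceed?**

She should calculate each neuron's change in firing after the pinch and compare the positive and negative groups, just as she intended. A clearly stained cell stays in the noradrenergic group whatever its waveform looks like.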